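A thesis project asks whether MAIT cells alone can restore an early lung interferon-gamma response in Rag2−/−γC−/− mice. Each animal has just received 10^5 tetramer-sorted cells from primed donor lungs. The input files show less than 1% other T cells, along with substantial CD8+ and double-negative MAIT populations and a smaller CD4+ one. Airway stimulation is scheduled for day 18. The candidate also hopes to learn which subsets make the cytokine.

The usual approach is to trust the sort and wait, but conventional T cells can meanwhile grow to roughly a tenth of the graft and make interferon-gamma themselves.

Question 1. What should the candidate add?

Each recipient should get anti-CD4 and anti-CD8, at 0.1 mg apiece intraperitoneally, on day 2 and on day 5 or 6 only. Hosts without transferred cells should receive the same injections as controls.

Question 2. Will only double-negative MAIT cells remain on day 18?

No. Conventional T cells should be undetectable, but MAIT frequency should be little altered, with all three subsets available for analysis in approximately normal proportions. Displaying an antibody's target during a short treatment does not necessarily determine what remains after the population expands. Why MAIT cells persist is unresolved.

Question 3. How can that expectation be checked?

Because support is limited and smaller shifts are possible, the candidate should keep some recipients untreated and compare tetramer-negative cells, absolute MAIT counts and subset profiles, also consulting the input files. Absent CD4 or CD8 staining indicates loss only after masking by injected antibody has been excluded.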